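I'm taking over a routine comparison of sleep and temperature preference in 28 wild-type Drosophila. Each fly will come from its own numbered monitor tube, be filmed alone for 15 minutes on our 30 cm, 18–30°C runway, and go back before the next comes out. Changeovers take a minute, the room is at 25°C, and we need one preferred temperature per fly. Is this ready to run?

Mixing up identities is the usual fear in paired measurements, but only one fly is ever out of its numbered tube.

What bothers me is how much observation we're spending on a single number. When each measurement runs longer than needed, the surplus accumulates, until the first and last subjects are being measured under different conditions. Here, 28 turns of 16 minutes take about seven and a half hours. Preferred temperature rises over the flies' day, so the high-numbered tubes will look warm-loving. That could hide a relationship with sleep, or create one if sleep happens to vary along the monitor.

So it needs one change. Flies tested alone settle within about three minutes, and a single reading then is much the same as one after 10–20 minutes. I don't know why they're so quick, and small differences haven't been excluded, but we aren't studying movement and can drop the filming. I'll let the gradient equilibrate for ten minutes, give each fly three undisturbed minutes, and take the temperature where it sits, rechecking the gradient between flies. At four minutes a turn, the set takes 112 minutes and fits a two-hour slot in their mid-afternoon.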